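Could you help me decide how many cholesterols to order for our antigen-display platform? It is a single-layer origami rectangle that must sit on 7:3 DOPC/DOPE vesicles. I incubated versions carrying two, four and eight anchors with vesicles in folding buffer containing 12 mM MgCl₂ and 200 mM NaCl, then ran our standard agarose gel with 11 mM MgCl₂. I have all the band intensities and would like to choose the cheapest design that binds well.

Remeasure before ordering. Magnesium can stick DNA to these lipids without cholesterol, making a weak design look adequate. Your NaCl is no safeguard, because it disperses in the wells while the running buffer supplies magnesium.

1. Exchange each design, plus an anchor-free rectangle, into 50 mM HEPES, 500 mM NaCl, pH 7.6. Use five 400 µL washes on a prerinsed 100 kDa filter at 1,500 × g, about two minutes each.
2. Confirm by microscopy that the salt has preserved folding.
3. Prepare vesicles in that buffer, and incubate 2–5 nM origami with 0–500 µM lipid for an hour, or longer if binding is still rising.
4. Cast and run 1.5% agarose in magnesium-free 0.5× TAE, at 65 V for 90 minutes in ice water.
5. Calculate binding as 1 − I/I₀, using free-band intensities with and without lipid, and choose the fewest anchors that suffice.

Other laboratories have had mixed results, so trust the ranking only if anchor-free rectangles stay unshifted at 500 µM lipid. If your display experiments require magnesium, measure binding under those conditions separately.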